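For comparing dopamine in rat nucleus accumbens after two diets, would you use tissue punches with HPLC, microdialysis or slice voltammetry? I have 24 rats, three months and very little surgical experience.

I'd use tissue punches with HPLC and electrochemical detection. They need no surgery, and 12 rats per diet is manageable in three months.

1. Practice on spare brains, then collect at the same time of day, alternating diet groups.
2. Freeze brains quickly and take bilateral 1 mm punches from 1 mm coronal slices.
3. Sonicate in about 200 µl cold 0.1 M perchloric acid with EDTA and DHBA as internal standard, then spin.
4. Measure dopamine, DOPAC and HVA, normalizing to pellet protein.

Punches measure content, so they can miss changes in signaling. Choose slice voltammetry if release or uptake is your real question and someone nearby has a working rig. Microdialysis is best for extracellular dopamine during feeding, but only realistic here with an experienced surgeon.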